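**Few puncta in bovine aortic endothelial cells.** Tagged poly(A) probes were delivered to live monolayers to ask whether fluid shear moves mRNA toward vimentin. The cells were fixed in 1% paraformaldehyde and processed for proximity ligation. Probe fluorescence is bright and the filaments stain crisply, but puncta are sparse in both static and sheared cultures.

**Likely cause:** Paraformaldehyde can suppress RNA–vimentin ligation signal, even in cytoskeletal buffer, while immunofluorescence looks normal.

**Remedy:** Your probes have already hybridized, so fix to suit the protein. Use methanol for 10 minutes and then acetone for 2 minutes, conventionally at −20 °C, and wash three times in PBS. Expect more puncta without detectable probe loss.

**Check:** Evidence across cell types is thin. Run both fixatives together and compare puncta per RNA probe volume, with untagged-probe and depolymerized-vimentin controls for each. Confirm that probe volume holds steady.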